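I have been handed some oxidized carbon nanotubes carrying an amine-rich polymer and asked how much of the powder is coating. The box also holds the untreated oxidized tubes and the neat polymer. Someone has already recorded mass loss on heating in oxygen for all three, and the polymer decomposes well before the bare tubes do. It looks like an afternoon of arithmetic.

Those separate curves cannot tell me how the components behave together. Once coated, the tubes may burn alongside the polymer, inflating my estimate perhaps two- or threefold despite a blank correction.

I need something that tracks the coating, and nitrogen does. I will wash and dry the composite, order elemental analysis on all three solids, and use their nitrogen percentages: coating wt% = 100 × (N_composite − N_bare)/(N_polymer − N_bare).

Premature burning is only an inference from limited evidence, so I will check whether my thermal loss greatly exceeds that coating content plus the bare tubes' share.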